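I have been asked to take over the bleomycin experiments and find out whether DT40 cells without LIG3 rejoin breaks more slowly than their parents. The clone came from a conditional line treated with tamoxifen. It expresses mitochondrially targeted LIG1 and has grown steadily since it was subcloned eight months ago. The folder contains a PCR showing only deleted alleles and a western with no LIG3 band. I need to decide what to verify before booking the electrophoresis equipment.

Normally I would confirm loss by blot and proceed, although that can mislead just after induced deletion. Ligation activity then collapses by days 2 to 3 while the band lingers into apoptosis, so timing has to come from plasmid joining in extracts. Labs report mixed results on this, and I would check it in any freshly induced culture.

But this clone lost the gene eight months ago and grows well. Its original LIG3 has long since been diluted away, and there is no closing window to catch. I will repeat the routine PCR and blot on my thaw, then run the comparison on any convenient day.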